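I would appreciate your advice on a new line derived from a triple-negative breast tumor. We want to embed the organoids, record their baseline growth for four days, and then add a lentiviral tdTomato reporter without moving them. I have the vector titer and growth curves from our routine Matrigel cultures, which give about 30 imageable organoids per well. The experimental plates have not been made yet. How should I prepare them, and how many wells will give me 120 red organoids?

Counts of red organoids reflect both whether vector reaches the cells and whether it transduces them. In set Matrigel, access is so poor that even a good stock gives almost none, so your most important decision is the matrix.

Combine Matrigel with an equal volume of packed, neutralized 0.5 wt% alginate microgels at 4 °C. Seed at a consistent, shallow depth, warm to 37 °C for 5–10 minutes, and add vector to the medium after your baseline recordings. It seems as though a blend of Matrigel and a fine-meshed polymer should still exclude lentivirus, but you can expect most organoids to label.

Divide your target by organoids per well times positive fraction. Starting from 0.8, you need 120 / (30 × 0.8) = 5 wells. Replace that fraction with your own after a small dose and exposure pilot, as the evidence extends to only one organoid type and reporter. Run pure Matrigel, suspension-transduced and vector-free controls, and score labeled cells as well as labeled organoids across depths. If you need every cell red, transduce in suspension and select before embedding.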